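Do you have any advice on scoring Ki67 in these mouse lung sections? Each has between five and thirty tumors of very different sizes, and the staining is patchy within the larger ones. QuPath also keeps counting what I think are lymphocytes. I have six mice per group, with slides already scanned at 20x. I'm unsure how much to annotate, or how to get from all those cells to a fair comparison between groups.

I'd score the percentage of Ki67-positive tumor cells in each tumor, then average those to get one value per mouse. Your comparison is six against six, however many cells you count.

- Annotate every tumor, blinded to group, using the wand or a pixel classifier. Whole outlines take care of patchiness. Exclude necrosis, airways and lymphoid aggregates, and fix a minimum size, such as 100 tumor cells.
- Set the stain vectors, then run Positive cell detection on optical density sum at about 0.5 µm per pixel. Start with a mean nuclear DAB threshold of 0.2, adjust by eye, and keep it constant across slides.
- Remove lymphocytes with an object classifier trained on both groups. Include positive and negative examples of each cell type so it doesn't simply learn that brown means tumor. A size cutoff alone also discards small tumor nuclei.
- Check against manual counts in about ten regions before batch processing. If lymphocytes remain inseparable, co-stain fresh sections for Ki67 and a tumor marker such as pan-cytokeratin.

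Plot the tumors grouped by mouse and compare mouse means with Welch's t-test. Pooling cells within each mouse is a useful secondary measure, though large tumors will dominate it. Export tumor areas too, because if sizes differ between groups, a mixed model with size as a covariate and mouse as a random effect helps interpret the difference.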